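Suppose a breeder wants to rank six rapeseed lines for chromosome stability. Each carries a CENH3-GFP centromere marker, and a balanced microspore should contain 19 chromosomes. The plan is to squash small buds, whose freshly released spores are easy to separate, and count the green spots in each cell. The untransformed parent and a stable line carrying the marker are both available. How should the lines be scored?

Choose the spore stage before comparing lines. In Arabidopsis, male meiocytes, tetrads and young microspores typically contain one autofluorescent green dot, which disappears at the mid-uninucleate stage. WOX2-driven CENH3-GFP appears only in late uninucleate spores. If rapeseed behaves similarly, small buds could make a stable line look badly deficient.

Findings vary among laboratories, and the timing may shift with species or promoter. Image the untransformed parent and the stable marker line at identical settings, from tetrads to binucleate spores. Accept a stage only if the parent has no dot, most marked nuclei show 19, and none exceed 19.

At that stage, collect z-stacks through entire nuclei, scoring three replicates of at least 100 spores per line. Compare each distribution with that of the stable line. Even normal Arabidopsis gives short counts in roughly one spore in seven, presumably through overlapping centromeres or incomplete marker loading, so confirm apparent losses with meiosis II spreads.

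Test late uninucleate spores first, and rank the lines there if they pass. If no stage passes, rank them by spreads.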